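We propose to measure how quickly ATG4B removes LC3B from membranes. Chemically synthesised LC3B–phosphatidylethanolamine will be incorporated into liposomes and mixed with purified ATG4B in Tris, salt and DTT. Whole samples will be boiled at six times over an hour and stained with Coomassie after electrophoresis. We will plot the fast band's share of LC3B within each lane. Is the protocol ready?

**Review:** Uneven loading is the obvious concern, but ratios within a lane take care of it. I looked harder at the use of mobility as proof of identity, since a band containing two substances overstates the one you intended to measure. In enzymatic lipidation assays, ATG7 uses ATP to make soluble AMPylated LC3B, which can travel with LC3B-II. Such material here would make membrane-bound substrate seem more plentiful than it is.

However, forming it requires ATG7 and ATP. Neither is in this mixture, and a chemically made substrate brings no carryover from an enzymatic conjugation. The fast band can be read as lipidated LC3B. Run the whole samples as proposed, keep staining within the linear range, and follow the fall in the fast band divided by the sum of both bands.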